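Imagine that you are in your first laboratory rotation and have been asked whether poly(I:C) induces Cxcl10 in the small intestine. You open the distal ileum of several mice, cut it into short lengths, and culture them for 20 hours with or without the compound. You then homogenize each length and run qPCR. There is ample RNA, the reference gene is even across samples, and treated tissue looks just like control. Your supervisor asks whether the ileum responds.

You cannot answer yet, because part of the ileum stayed in the dish. During long culture, villi break away, carrying epithelial and immune cells into the medium. Sometimes they are the only place where induction can be detected. The wall that you homogenized provides abundant RNA and reference transcripts either way, so your quality checks could never have revealed the loss.

Here is how to repeat the experiment. First, cut 1-cm lengths and separate those with a Peyer's patch from those without. Within each mouse, give each type a treated well and a control well. Villi from lengths with a patch may respond more vigorously, and you do not want to confuse anatomy with treatment.

Second, and this matters most, keep all the liquid at harvest. With the plate on ice, remove the tissue and give it a gentle rinse in cold PBS. Transfer the medium to a tube using a wide-bore tip. Rinse the empty well, and put both rinses into that tube.

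Third, spin for five minutes at about 500 × g and 4 °C. The pellet is your villus sample, so lyse it immediately. Any wash requires another spin. Store the supernatant for protein assays, and homogenize the tissue as a second sample. Mixing the two would bury a villus response under unchanged transcripts from the wall.

Fourth, take Cxcl10 Cq minus reference Cq to obtain ΔCq, and compute 2^−(treated ΔCq − control ΔCq) for every fraction and segment type. Each mouse counts as one replicate.

Those spin conditions are only a starting point. On your first attempt, confirm under a microscope that you have pelleted villi, and lengthen the spin if fragments are still floating. Check whether treated and control pellets differ in RNA amount or integrity, since the compound could change shedding or survival.

Finally, do not assume that the villi must be the responders. Some stimuli act chiefly in the patches, and receptor staining will not tell you which case you have. Measure every fraction. If all are unchanged, move on to earlier time points and a check of your poly(I:C).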